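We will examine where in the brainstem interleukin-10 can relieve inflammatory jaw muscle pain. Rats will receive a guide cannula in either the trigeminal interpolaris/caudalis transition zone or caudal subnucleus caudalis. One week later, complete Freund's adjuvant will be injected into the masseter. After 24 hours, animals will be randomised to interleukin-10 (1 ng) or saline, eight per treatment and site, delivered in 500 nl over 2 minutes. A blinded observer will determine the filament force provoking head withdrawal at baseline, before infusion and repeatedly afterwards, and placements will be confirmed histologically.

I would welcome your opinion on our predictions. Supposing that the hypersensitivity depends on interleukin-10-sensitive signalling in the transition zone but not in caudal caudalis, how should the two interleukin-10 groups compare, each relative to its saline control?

Let's draw the time course first. By 24 hours after adjuvant, all four groups should have withdrawal thresholds well below baseline. We then ask whether interleukin-10 lifts them relative to saline at the same site, which accounts for the cannula, the infused volume and repeated testing.

Could a rise simply mean that we have dulled sensation or impaired head movement? That would be a serious worry with a local anaesthetic or a strong inhibitory agonist. Here we are giving 1 ng of a cytokine whose main action is to restrain glial activation and inflammatory mediator release, so it has much less to act on in normal transmission. To mimic relief, it would need to suppress withdrawal substantially, and do so at one site but not the other. That is unlikely, and any pressure effect from 500 nl is shared by the saline group. Thresholds climbing well above the pre-adjuvant baseline would make us reconsider, and an uninflamed group could then settle it.

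Next, could the drug reach the other site? Our 500 nl corresponds to a sphere about 1 mm across, somewhat larger once it spreads through tissue. The transition zone and caudal caudalis are roughly a few millimetres apart, and a protein diffuses slowly while being diluted and cleared. With placements confirmed, enough crossover to erase the difference is improbable.

So we expect interleukin-10 in the transition zone to raise withdrawal thresholds above those of its saline control, moving them towards baseline, probably partially and temporarily. In caudal caudalis, we expect the interleukin-10 and saline groups to stay similarly hypersensitive. We should test that contrast directly as a treatment-by-site interaction over the post-infusion period, with the prediction that the drug's advantage over saline is larger in the transition zone.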